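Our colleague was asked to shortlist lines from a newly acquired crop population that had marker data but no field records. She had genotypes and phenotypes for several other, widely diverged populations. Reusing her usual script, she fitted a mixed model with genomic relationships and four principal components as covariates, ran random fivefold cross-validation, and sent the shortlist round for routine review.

The shortlist should wait, because the validation answers a different question. Random folds let every population contribute to training. Models with and without structure covariates tend to tie under those conditions, yet can separate sharply in an unseen population.

Her component slopes are unshrunk, so they may extrapolate wildly along axes that barely vary in training. Usually little changes, but occasionally the within-population correlation drops by tenths. Substituting a population factor is no remedy, as it usually costs several hundredths and sometimes more.

She should refit genomic BLUP with the mean as its sole fixed effect, using a relationship matrix that includes the new lines, and shortlist on predicted genetic values. Phenotypes still need design adjustments that leave genetic population differences intact.

Because other groups' experience varies, she should then compare all three specifications, dropping one entire population at a time and scoring the prediction-phenotype correlation inside it. Covariates earn a place only through consistent gains, judged on the worst case as well as the average. Her association scans should keep their structure correction.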